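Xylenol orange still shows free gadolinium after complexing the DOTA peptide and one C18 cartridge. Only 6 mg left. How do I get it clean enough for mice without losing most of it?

I'd mop up the free Gd with EDTA or DTPA and repeat the C18 with a much longer aqueous wash. Gd tends to cling to peptide carboxylates and residual silanols, and the chelator pulls it into a polar complex that washes through, while Gd-DOTA stays intact.

First, repeat the test on a few microlitres in acetate buffer at pH 5.8, alongside a blank and Gd standards. Xylenol orange turns purple at higher pH even without metal, so you may already be clean. If it's still positive, try this on about 0.3 mg before committing the rest:

- Remove any acetonitrile and dissolve the peptide in 1 to 2 mL of ammonium acetate at pH 6 to 7.
- Add two to three equivalents of chelator relative to the free Gd, or to the excess you originally used, and leave it for 30 to 60 minutes at room temperature.
- Load slowly onto a conditioned cartridge of about 500 mg, and pass the flow-through over it again.
- Wash with 10 to 15 bed volumes of dilute ammonium acetate, then a few of water.
- Elute in small fractions of 50 to 60% acetonitrile and lyophilise. Use low-binding tubes and keep every fraction until you've found the product.

Don't skimp on the wash, because leftover Gd-EDTA is invisible to xylenol orange and can release Gd in vivo.

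If the peptide retains poorly on C18, stir it with a little washed Chelex 100 near pH 6 for an hour or two, then filter and rinse the resin. Pilot that too, as cationic peptides can stick. Semi-preparative HPLC after chelator treatment is the fallback, and the better choice if there are peptide impurities as well, though you'll probably lose more. I'd avoid dialysis at this scale.

Before injecting, confirm a negative test that turns positive with a small Gd spike, check the LC-MS, and set the dose by ICP. Sterile filter through a small, low-binding membrane to limit the last losses.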